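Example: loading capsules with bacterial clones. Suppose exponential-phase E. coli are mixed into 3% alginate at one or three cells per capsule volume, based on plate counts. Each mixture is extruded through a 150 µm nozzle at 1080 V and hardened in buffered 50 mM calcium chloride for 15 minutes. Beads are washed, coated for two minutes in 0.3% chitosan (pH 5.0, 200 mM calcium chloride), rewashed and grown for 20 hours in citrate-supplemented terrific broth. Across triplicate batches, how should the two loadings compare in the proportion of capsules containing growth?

The higher loading should give growth in about 95% of capsules, compared with about 63% at the lower loading. Tripling the cells therefore raises occupancy only about 1.5-fold, with some scatter between batches.

Cells in a well-mixed suspension enter droplets at random, so the number per capsule follows a Poisson distribution. At a mean loading of m, the empty fraction is e^(−m), which is 37% for one cell per capsule volume and 5% for three. Plate counts are the right basis because they measure cells able to form colonies.

These figures assume that founders survive encapsulation, and the voltage and acidic chitosan might seem to threaten that. To change the picture, they would have to kill a substantial share of the cells. The nozzle is about a hundred times wider than a bacterium, and the voltage drops mainly across the air gap, leaving little field within the conducting liquid. E. coli readily tolerates 50 mM calcium chloride and brief exposure to pH 5. Chitosan can damage bacterial membranes, but here contact lasts only two minutes, the polymer binds mainly to alginate at the bead surface, and abundant calcium competes with it for sites on the cells. Most founders lie protected in the interior. Even a 10% loss would only shift occupancy to about 59% and 93%. Citrate then liquefies the core, and 20 hours in rich broth is ample for a single cell to give visible growth.

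The extra occupancy comes at the cost of clonality. At the lower loading, about 37% of all capsules have exactly one founder and 26% have several. At the higher loading, only 15% have one and 80% have several, so the lower loading is the better of the two for obtaining single clones.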